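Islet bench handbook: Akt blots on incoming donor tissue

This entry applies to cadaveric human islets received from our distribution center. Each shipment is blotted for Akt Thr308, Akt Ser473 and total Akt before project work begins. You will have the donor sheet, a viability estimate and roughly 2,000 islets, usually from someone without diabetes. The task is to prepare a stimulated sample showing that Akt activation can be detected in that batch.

A quick test with IGF-1 alone could wrongly condemn good islets or antibodies. Transported islets often carry sustained mTOR/S6K1 activity, which inhibits IRS proteins and keeps Akt near baseline despite ample ligand.

1. Culture overnight at 37°C in CMRL-1066 (10% serum, about 5 mM glucose) to allow recovery.
2. Pick 150 islets into 1 mL per well so that samples match. Starvation is not required.
3. **Make the positive control with MSDC-0160 plus 100 ng/mL IGF-1 for 90 minutes.** This step matters most, because lowering mTOR activity can reconnect the receptor to Akt. Use the lowest effective dose among 10, 20 and 50 µM.
4. Run vehicle and single-agent wells alongside. The rescue has not held consistently across labs, and these wells test it here.
5. Wash cold and sonicate with phosphatase and protease inhibitors to preserve the signal.
6. Express phospho-Akt/total Akt relative to that donor's vehicle, since baselines vary. In resistant batches, the combination should outperform vehicle and IGF-1 at both sites.
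7. Confirm that phospho-S6/total S6 decreases, showing that mTOR was damped. Otherwise, reconsider the dose.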